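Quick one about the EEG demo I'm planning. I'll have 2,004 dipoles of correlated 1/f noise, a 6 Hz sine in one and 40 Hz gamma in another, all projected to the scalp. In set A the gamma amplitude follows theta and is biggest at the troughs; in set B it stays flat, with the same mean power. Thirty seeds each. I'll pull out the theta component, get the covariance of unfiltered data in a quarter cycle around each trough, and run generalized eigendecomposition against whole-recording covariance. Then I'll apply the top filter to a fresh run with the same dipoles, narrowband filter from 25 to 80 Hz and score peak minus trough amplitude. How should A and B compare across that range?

My first question is what separates trough windows from the whole recording besides gamma. Theta itself does, because it sits near its extreme there. Without centring, its mean square is about 1.6 times the overall value, so it could win in B and compete in A. Subtracting each window's mean, as a covariance normally does, removes most of that difference.

Could sharp theta features masquerade as gamma? That needs harmonics, and a pure sine projected linearly has none. B's top filter will fit some chance covariance differences, but those won't recur at the troughs of a fresh run with independent noise. Noise should therefore contribute equally at peaks and troughs and cancel on average.

I also need the final filter to preserve the modulation, which lives in the 40 Hz carrier together with sidebands at 34 and 46 Hz. A Gaussian filter about 12 Hz wide at half maximum keeps half of it when centred on 40 Hz. One only 4 Hz wide keeps almost none there, leaving weaker lobes near 37 and 43 Hz. I would use a width of roughly 15 Hz or more.

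Provided gamma clears the noise, I expect A to show a clear negative deflection around 40 Hz, since trough amplitude exceeds peak amplitude, fading towards zero on either side over a range set by the filter width. B should scatter around zero from 25 to 80 Hz, including at 40 Hz despite its equal mean power. I would align each theta component's polarity with the simulated source so that the sign stays consistent across seeds.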